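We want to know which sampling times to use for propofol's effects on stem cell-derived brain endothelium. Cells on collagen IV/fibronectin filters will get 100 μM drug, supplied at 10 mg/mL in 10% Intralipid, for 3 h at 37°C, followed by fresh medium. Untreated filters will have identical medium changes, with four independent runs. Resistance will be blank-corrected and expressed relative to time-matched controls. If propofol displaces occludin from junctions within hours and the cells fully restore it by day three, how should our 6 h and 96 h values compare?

Your cells first meet a medium change, then three hours of propofol carried in oil droplets, and then a second change that lets the drug diffuse away. The untreated cells share the handling but never see the lipid, so it is fair to ask whether the emulsion could loosen their junctions. Your stock is about 56 mM, so reaching 100 μM means a roughly 560-fold dilution, leaving about 0.018% lipid. That is a light, brief exposure, and triglyceride droplets coated in phospholipid are unlikely to open a tight monolayer at that level. An Intralipid-only filter would make the attribution firmer, but I would not expect it to change the time course.

By 6 h, the cells have been in fresh medium for three hours if you count from dosing. Most of the propofol will have left, so could they already have resealed? They would have to return or replace the displaced occludin and rebuild their junctions almost immediately. With restoration taking up to three days, a substantial deficit should still be present.

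By 96 h, they have had a further day beyond full repair, but they are also older, and these monolayers often lose resistance over several days. Your time-matched controls account for that drift and for the shared medium changes. It would only obscure the comparison if the controls fell so far that little barrier remained, which their absolute readings will show.

You should expect the 6 h value to be clearly below control and the 96 h value to be back near 100% of control, even if raw resistance has declined in both groups. The size of the early dip cannot be predicted from occludin alone, because claudins provide much of the electrical seal. Those two times suit injury and recovery, and readings at 24 and 48 h would show how quickly the barrier returns.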